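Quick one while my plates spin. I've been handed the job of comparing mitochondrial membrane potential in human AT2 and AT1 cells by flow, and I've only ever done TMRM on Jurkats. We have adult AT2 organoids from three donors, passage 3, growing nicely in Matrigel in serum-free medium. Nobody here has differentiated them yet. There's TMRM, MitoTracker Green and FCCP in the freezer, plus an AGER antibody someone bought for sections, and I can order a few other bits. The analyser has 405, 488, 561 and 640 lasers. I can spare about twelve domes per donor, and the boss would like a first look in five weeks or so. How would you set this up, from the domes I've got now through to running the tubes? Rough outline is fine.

I'd differentiate half by adding a LATS inhibitor to your complete expansion medium. The usual recipe also withdraws CHIR and growth factors, but AGER induction doesn't need that, and it can leave adult organoids unhealthy and hard to dissociate. Pilot the dissociation early, because AT1-like cells tear easily and damage lowers TMRM.

1. In weeks 1 and 2, expand everything. Order TRULI, Accutase, verapamil and, unless yours binds live cells, a far-red antibody against extracellular AGER.
2. In week 3, pilot one donor with 10 µM TRULI, harvesting at days 4 and 7. Expect a mixture with AT2 cells, and check live AGER-positive yield and that the epitope survives digestion.
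3. In weeks 4 and 5, run all donors with about eight induced domes and four AT2 domes each, banking spares.
4. Remove Matrigel with dispase and digest gently in Accutase or TrypLE, checking every four minutes for up to 30. Match digestion times across arms, and rest the cells for 30 minutes.
5. Stain for 30 minutes at 37°C with 20 nM TMRM and 50 nM MitoTracker Green, adding AGER antibody. Keep TMRM in the running buffer and add DAPI.
6. Read DAPI on 405, MitoTracker on 488, TMRM on 561 and AGER on 640. Include single stains, 10 µM FCCP for each cell type, and a verapamil tube to check dye efflux.

Compare FCCP-subtracted TMRM relative to MitoTracker in live singlets gated on AGER, paired by donor. Call the positive cells AT1-like, as most will be transitional. If the pilot gives poor viability, image TMRM by confocal in intact organoids or monolayers, which is also the best check on any flow difference.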